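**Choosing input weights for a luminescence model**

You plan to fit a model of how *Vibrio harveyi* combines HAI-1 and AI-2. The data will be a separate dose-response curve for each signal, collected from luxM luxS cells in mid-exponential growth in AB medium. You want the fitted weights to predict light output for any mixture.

A quick fit may give HAI-1 almost no weight and underpredict mixtures. At least one such strain emits about a thousandfold less light with HAI-1 than with AI-2, yet adding HAI-1 to low AI-2 roughly doubles its output.

Published behavior varies between labs, so test yours. Measure light per OD600 at one fixed time with vehicle (V), 0.25 µM D-HAI-1 (H), 0.25 µM AI-2 (A) and both (B). If B consistently exceeds A + H − V, retain HAI-1, collect mixture curves, and fit a model that lets the inputs interact.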